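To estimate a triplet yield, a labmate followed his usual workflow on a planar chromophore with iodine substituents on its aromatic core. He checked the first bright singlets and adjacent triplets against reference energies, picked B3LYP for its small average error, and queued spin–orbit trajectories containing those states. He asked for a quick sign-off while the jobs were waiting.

Reselect the functional by how well it places the iodine lone-pair (nπ*) and C–I σ* states, and add the strongly coupled upper states to the trajectories. His average error probably covers only ππ* states, whose mutual couplings are tiny. Their main partners lie around 2 eV higher and involve charge transfer, so B3LYP can bring them more than 1 eV too close. A gap cut in half gives about fourfold mixing.

He should expand an ADC(2) calculation from roughly ten states of each multiplicity until these excitations appear for every iodine. Next, he should test candidates, including hybrids near 50% exact exchange, with matching triple-zeta basis and pseudopotential, using Tamm–Dancoff if the dynamics does. After pairing states by their orbitals and tabulating couplings, he should drop functionals that badly undershoot, even at the cost of a worse S1. The best survivor then needs checking along excited-state relaxation and out-of-plane distortion.

Evidence on how this choice affects the dynamics is lacking. Short runs with two functionals would show how sensitive his early triplet populations are.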